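Dear student,

Correcting for interference should let a mass spectrometer report chlorine accurately in dirty samples. One method divides by the lead-containing ions used to detect it. Phosphorus depletes those ions more than it weakens the chlorine signal, probably because the products still react, so chlorine is overestimated. Any reference can mislead if the sample affects it in an unexpected way.

Now to your project.

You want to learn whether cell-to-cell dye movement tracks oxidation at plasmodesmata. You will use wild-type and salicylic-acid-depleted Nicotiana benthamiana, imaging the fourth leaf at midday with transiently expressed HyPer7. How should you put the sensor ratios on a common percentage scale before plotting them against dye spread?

The obvious zero is each genotype's reading in the reductant dithiothreitol (DTT). That reading corresponds to the lead ions, and hormone depletion to the phosphorus. Your reference is subtracted, though, and if it rises, oxidation will be understated. One genotype's points would slide along the axis, creating or hiding a correlation.

DTT can indeed oxidise HyPer7 in depleted leaves, probably through peroxide made under reductive stress. First see whether 10 mM DTT lowers the ratio against mock at three minutes in each genotype. Where it doesn't, co-express plasmodesmata-targeted ascorbate peroxidase, add no DTT, and verify a fall against an enzyme-free control. Take maxima with 10 mM peroxide in leaves without the enzyme. If no floor holds up and the maxima are similar, use wild-type endpoints for everything and say so on the axis.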